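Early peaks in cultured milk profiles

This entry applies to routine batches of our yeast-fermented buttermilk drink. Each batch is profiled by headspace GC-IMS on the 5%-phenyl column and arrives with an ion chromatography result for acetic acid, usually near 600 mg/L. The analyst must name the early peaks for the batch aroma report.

1. Run acetic acid, ethyl acetate and diacetyl separately. The latter two can mimic three acid peaks, but laboratories' results differ, so check our instrument.
2. Run low-yeast buttermilk assayed to contain at least as much acid, because even 700 mg/L can go undetected.
3. If that control lacks the peaks, tentatively reassign those matching the aroma standards and record the overlap. Report acid by ion chromatography, since these peaks probably do not measure it.
4. If diacetyl overlaps the acid, separate them with a polar column or, hardware permitting, try a drift tube near 120 °C. Rerun the standards because positions shift.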